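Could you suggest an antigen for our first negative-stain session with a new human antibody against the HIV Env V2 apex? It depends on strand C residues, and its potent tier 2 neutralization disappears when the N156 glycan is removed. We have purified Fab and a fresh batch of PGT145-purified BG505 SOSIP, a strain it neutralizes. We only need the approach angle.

Use the BG505 trimer you have. A closed trimer can give a false negative when a V2 Fab needs the protomers to rotate outward, and the clue is neutralization that improves without N156. Removing that glycan can then reveal intact complexes. Your antibody loses activity without N156 and handles tier 2 strains well, as canonical closed-apex antibodies do, so removal would work against you. Confirm that the batch is intact, incubate it with excess Fab, stain, and fit a closed model to the reconstruction. You may well see just one Fab per trimer.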